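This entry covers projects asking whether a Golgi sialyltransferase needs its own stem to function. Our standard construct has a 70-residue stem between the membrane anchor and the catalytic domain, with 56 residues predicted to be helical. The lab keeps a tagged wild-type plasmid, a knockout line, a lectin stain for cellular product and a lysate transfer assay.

1. Order glycine-serine replacements of about 4, 38 and 70 residues together. The 70-residue version alone is no length control, because flexible chains reach farther than helices, and excess length can cost activity too.

2. Treat the intermediate as the leading candidate. Use 50–60% of the native count, or (1.5 × helical residues ÷ 3.5) + nonhelical residues, which gives 38. This unvalidated estimate matches only maximum reach, so keep the other lengths.

3. Express all three beside wild type in knockout cells. Measure lectin staining and lysate activity divided by enzyme abundance. Count cleaved forms likely to contain the whole catalytic domain, since omitting them can inflate the ratio.

4. Stain for endoplasmic reticulum and Golgi markers. Retention with low activity suggests a folding or trafficking fault that another length might cure.

5. Base the verdict on the best linker. One full rescue shows the sequence is dispensable for activity under these conditions, while one failure says little. If nothing rescues, try lengths near the best.

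6. Run a cycloheximide chase and co-immunoprecipitation separately, because an active replacement may still be unstable or assemble poorly.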